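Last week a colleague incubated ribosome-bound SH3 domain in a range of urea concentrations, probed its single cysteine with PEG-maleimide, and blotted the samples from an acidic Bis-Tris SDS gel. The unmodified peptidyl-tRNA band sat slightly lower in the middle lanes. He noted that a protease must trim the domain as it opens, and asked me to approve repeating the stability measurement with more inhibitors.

I would hold off on the inhibitors. Intact peptidyl-tRNA can run faster after exposure to intermediate urea, and SDS does not erase that history. He should repeat the incubations without PEG-maleimide, add RNase A to a portion of each afterwards, and run both sets together. If the freed chains migrate uniformly, the dip required the tRNA and indicates neither trimming nor opening. Lingering differences would justify investigating digestion, proteolysis and the gel. This check matters because only one protein system supports the effect. Stability should come from labelled fractions, with boxes following each band.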